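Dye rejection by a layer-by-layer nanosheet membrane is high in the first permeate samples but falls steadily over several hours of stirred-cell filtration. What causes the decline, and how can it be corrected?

The likeliest cause is adsorption that is gradually saturating. Nanosheets, polyelectrolyte and support all bind dye, especially dye of opposite charge, so early permeate looks clean even if the membrane sieves poorly. As the sites fill, dye breaks through, and the eventual plateau is the true rejection. Correct for this by presoaking the membrane in feed overnight, then filtering until three successive samples agree. Discard the first few millilitres, which are diluted by water held beneath the membrane.

The next cause is rising concentration in the cell. Retained dye accumulates in the bulk and at the membrane surface, so rejection calculated against the original feed appears to fall. Sample the retentate alongside each permeate, stir at around 300 to 400 rpm, and keep recovery below 10 to 20% or return the permeate periodically. Lower pressure also reduces polarisation.

Less often, the film is swelling or being damaged, which usually shows as rising flux. Precompact it with water slightly above test pressure until flux is steady, hold pH and ionic strength constant, and inspect for stirrer scuffs or tears at the O-ring. Persistent swelling calls for crosslinking, such as glutaraldehyde if the polycation has primary amines.

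The quickest way to distinguish these is to refill the cell with fresh feed and watch the flux. If rejection recovers, concentration buildup was responsible. If it stays low with steady or falling flux, suspect saturated adsorption, while higher flux points to damage. Confirm with a mass balance over feed, retentate and permeate, because missing dye has been adsorbed or deposited. True rejection leaves the retentate more concentrated. Run the bare support too, to see how much it takes up.

If the plateau is too low, the membrane itself needs tightening. Add bilayers to cover defects, or finish with a layer of the same charge as the dye. A neutral solute such as PEG, measured by TOC, gives a useful independent check on sieving.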